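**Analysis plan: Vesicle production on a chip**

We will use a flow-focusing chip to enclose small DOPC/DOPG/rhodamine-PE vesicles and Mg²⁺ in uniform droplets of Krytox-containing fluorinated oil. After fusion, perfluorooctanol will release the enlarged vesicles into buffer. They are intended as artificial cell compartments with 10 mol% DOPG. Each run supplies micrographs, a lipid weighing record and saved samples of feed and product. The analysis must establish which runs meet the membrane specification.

Ordinarily, composition is assigned from the weighing record, but fusion and release favor DOPG and can more than double its share. The other lipids may be retained only a third as well, although that figure needs recalibrating for chip droplets.

We will therefore compare feed and product by LC-MS with internal standards. Retention rᵢ will be each lipid's product-to-feed signal ratio relative to DOPG's. Subsequent feeds will bracket xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), where tᵢ is the specified fraction. Because this adjustment is unproven, runs will pass only on their measured final composition.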